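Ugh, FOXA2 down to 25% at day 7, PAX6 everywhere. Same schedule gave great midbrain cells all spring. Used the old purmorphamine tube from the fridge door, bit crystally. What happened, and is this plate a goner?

The purmorphamine is my strong bet. If it has come out of solution, the cells got much less than you calculated, and weak hedgehog signalling gives exactly this pattern of low FOXA2 and widespread PAX6. DMSO freezes in the fridge anyway, but crystals that remain at room temperature mean precipitate, often because the stock has absorbed water.

I'd write the plate off for midbrain work. Floor plate identity depends on strong hedgehog signalling in the first few days, so adding more now is unlikely to convert the PAX6 cells. Fix a well as a reference and restart.

Bin the tube and any medium made from it. Dissolve fresh powder at 10 mM in anhydrous DMSO, warming until clear, and keep single-use aliquots at -20°C. Add it to warm medium and mix immediately, since it precipitates easily in cold medium. Keep your spring dose and schedule.

If that isn't the cause, the next suspect is tired SHH protein, if you use it, followed by weak or misdiluted CHIR, which also supports FOXA2 induction. Fresh aliquots cover both. Less likely is a change in the starting cells, so match your spring density and thaw an earlier vial if you see spontaneous differentiation.

Alongside the restart, run spare wells with twice your usual purmorphamine and with 0.5 to 1 µM SAG in its place. Stain at day 7, looking for roughly 80% FOXA2 or better and very little PAX6. If the standard condition recovers, you're done. If only the higher dose or SAG works, hedgehog signalling is still limiting, and you can adopt that condition. If everything fails, go back to a spring vial of cells and check which medium or supplement lots have changed.

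Before committing the new batch to maturation, confirm that LMX1A and OTX2 overlap with FOXA2 around day 11, since FOXA2 alone doesn't establish midbrain identity.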